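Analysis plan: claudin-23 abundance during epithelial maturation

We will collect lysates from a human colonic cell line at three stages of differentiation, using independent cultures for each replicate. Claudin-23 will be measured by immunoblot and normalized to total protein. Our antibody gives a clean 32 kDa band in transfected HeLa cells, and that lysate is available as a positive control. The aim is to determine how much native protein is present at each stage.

Claudins assemble with one another, and some assemblies survive SDS-PAGE, so native protein can migrate far above a transfected control. In colonic cells we will anticipate claudin-23 near 130 kDa. Measuring only at 32 kDa could falsely indicate absence.

1. Electrophoresis and transfer will cover roughly 15 to 250 kDa, and membranes will be probed and imaged uncut.
2. Before analyzing the time course, we will compare two independent knockdowns with a non-silencing control in our line. Confluence and differentiation will be matched, because expression rises with maturation.
3. Bands that decrease with both knockdowns will be accepted at any size, with loss of junctional staining as corroboration. Bands that persist despite effective depletion will be excluded as probably nonspecific.
4. Accepted bands will be quantified at each stage and reported with their apparent masses and the lysis, reduction and heating conditions.

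A validated high band will be described as consistent with an SDS-stable oligomer. Evidence for the 130 kDa position is narrow, so our own depletion controls will decide what is measured.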